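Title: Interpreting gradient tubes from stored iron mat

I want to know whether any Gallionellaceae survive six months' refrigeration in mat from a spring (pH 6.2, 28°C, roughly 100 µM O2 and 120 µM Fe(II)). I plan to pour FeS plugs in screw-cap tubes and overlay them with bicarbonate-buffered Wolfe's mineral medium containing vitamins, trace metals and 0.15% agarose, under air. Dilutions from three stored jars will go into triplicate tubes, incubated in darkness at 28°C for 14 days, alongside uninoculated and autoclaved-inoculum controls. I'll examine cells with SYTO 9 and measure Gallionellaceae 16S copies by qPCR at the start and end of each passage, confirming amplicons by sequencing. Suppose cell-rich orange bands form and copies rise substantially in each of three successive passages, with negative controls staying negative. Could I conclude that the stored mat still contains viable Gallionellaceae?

The alternative we have to beat is that dead cells and ordinary iron chemistry produce the same observations. Orange bands alone would be weak evidence, because Fe(II) diffusing upward meets oxygen diffusing downward and rusts without help. SYTO 9 also stains dead cells, and DNA could persist through six months of refrigeration. The argument therefore rests on the copy numbers.

Suppose each transfer dilutes the material roughly tenfold to a hundredfold. After three inoculations, the original DNA has been diluted roughly a thousandfold to a millionfold, whereas we observe a substantial rise within every passage. Adsorption onto iron oxides might concentrate some DNA locally, and changing extraction efficiency might distort one comparison, but neither can keep replenishing a diminishing pool. Accumulating iron would more likely suppress recovery and amplification. Other bacteria could form the bands, but their growth would not explain rising copies confirmed by sequencing as Gallionellaceae. The negative controls make introduction from reagents unlikely.

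Could the tubes run out of something first? A few millilitres of air hold roughly 25 micromoles of oxygen, enough to oxidize about 100 micromoles of Fe(II) and support readily detectable growth. The FeS plug supplies iron gradually, and bicarbonate supplies carbon. Small solutes diffuse roughly one to two centimetres in a day, so gradients develop well within 14 days, at a temperature matching the spring. In any case, exhaustion or rapid chemical oxidation would tend to prevent growth, which would complicate a negative result without explaining this positive one. Growth on sulfur compounds from the plug is possible, but those cells would still be alive.

With the stated results, we could conclude that the stored mat contains viable Gallionellaceae, at least in each jar that yields positive cultures. I am highly confident that the risk of mistaking residual DNA for survival is small. The claim does not require knowing what fraction survived or which energy source they used, so I would go ahead as planned.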